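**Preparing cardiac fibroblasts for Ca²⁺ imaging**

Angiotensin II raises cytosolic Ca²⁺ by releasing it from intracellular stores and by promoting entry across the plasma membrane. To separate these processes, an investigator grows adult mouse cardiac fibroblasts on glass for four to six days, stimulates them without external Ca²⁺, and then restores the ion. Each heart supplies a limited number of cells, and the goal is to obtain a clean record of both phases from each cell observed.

Although widely spaced cells are easiest to outline, sparse growth changes their behavior. Within about five days they resemble myofibroblasts, expressing α-smooth muscle actin (α-SMA), releasing less Ca²⁺, and sometimes losing measurable entry altogether. Even single-cell measurements therefore call for a local density above about 300 cells/mm².

For N attached cells in a spot of diameter d, density is N/(πd²/4). Shrinking the spot from 15 mm to 5 mm raises density ninefold without using more cells.

After 24 hours of pre-plating in a flask, the fibroblasts are resuspended at 1,000 cells/µL. A 10 µL drop, at most about 6 mm across, is placed on a dry coverslip. One to two hours of humidified incubation allow attachment, after which 1–2 mL of medium is added gently. Serum is replaced by 0.01% bovine serum albumin for at least the final 24 hours. Signals are collected from small regions inside cells in the patch's interior.

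The target is provisional and should be checked with a density series in other conditions. The association between α-SMA and weak signaling does not establish causation.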